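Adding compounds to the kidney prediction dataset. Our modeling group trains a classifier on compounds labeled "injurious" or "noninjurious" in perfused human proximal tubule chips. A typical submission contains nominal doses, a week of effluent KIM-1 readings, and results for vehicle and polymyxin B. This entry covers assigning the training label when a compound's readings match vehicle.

1. Require live/dead counts from the chips at every dose, including controls, with percent viability calculated as 100 × (nuclei − dead cells) / nuclei. KIM-1 can miss injury at tenfold a cell-killing dose even when polymyxin B raises it. How commonly is unknown, so check every submission.

2. Require LC–MS/MS of parent and metabolites in feed, effluent and lysates, because unexposed cells also survive.

3. Assign "injurious" when death increases, and "noninjurious" only with unchanged viability and verified exposure. Leave everything else unlabeled, or the classifier may learn the marker's blind spots.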